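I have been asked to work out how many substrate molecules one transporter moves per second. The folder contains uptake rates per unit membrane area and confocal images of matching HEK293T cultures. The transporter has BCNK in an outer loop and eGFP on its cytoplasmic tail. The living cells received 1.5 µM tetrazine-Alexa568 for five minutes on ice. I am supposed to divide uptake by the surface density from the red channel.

A quick division could overstate turnover about fivefold, because unlabeled transporters also carry substrate. Solution kinetics promise half to complete labeling, but on cells a burst of one or two minutes gives way to a crawl. I should expect only about a fifth of exposed sites to carry dye. Extra time, warmth or dye buys little, and stronger dye can injure cells.

My denominator therefore needs calibrating. I will obtain each fluorophore's brightness, B = count rate / particle number, by fluorescence correlation spectroscopy in solution at our imaging settings. The dye first needs unquenching with 500-fold excess BCNK for 30 minutes.

For 15-40 cells, I will collect unsaturated photon counts within a shared membrane mask and calculate N = mean counts / (pixel dwell time × B). After dividing N(eGFP) by 0.8 for dark molecules, I get efficiency from N(dye)/N(eGFP). Turnover is then the hasty value multiplied by that efficiency.

The one-fifth estimate rests on narrow evidence and labs disagree, so I must check our own fraction before reporting a rate.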